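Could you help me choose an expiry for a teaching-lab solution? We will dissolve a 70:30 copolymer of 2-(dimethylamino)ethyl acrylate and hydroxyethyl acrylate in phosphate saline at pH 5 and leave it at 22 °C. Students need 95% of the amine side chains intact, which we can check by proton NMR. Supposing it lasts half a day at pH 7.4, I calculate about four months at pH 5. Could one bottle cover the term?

No, plan on roughly three days. That pH change slows hydrolysis only on the order of tenfold, far short of the 250-fold you assumed. Loss is also quickest at first, so use early readings at pH 5. Plot −ln(1 − x) against time, with x the fraction released as dimethylaminoethanol, and divide 0.051 by the initial slope. Small losses measure poorly, so hold a sample that long, checking pH and NMR at both ends. Repeat with stronger buffer if pH drifts. Use that expiry if loss stays below 3%, allowing for NMR error, and otherwise shorten it.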